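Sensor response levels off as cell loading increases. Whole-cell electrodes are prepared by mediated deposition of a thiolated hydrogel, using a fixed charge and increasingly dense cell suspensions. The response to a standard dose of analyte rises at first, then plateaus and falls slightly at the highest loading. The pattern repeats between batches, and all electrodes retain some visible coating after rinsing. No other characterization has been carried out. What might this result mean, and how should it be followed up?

Most likely, analyte or oxygen transport has become limiting, so extra cells add little signal. The slight fall could reflect oxygen depletion or dense suspensions disrupting crosslinking and leaving fewer cells attached. Fixed charge and a visible coating don't guarantee equal gels. Cells probably consume some oxidized mediator, so at low mediator concentrations, charge can pass with little crosslinking, even at modest loadings.

Compare low, peak and highest loadings in triplicate, alongside a cell-free gel. Measure the response with and without stirring, then check wet thickness and retained cells by confocal with live/dead staining.

If live cell numbers keep rising, transport is the likely limit, especially if stirring helps, so try halving the charge for thinner films. If retention levels off, raise the polymer concentration, or try more mediator first if the gels are much thinner than the cell-free one. If viability drops, shorten handling and aerate. Should none of this help, try a higher dose to check for analyte exhaustion.

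For routine sensing, use the lowest loading on the plateau.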